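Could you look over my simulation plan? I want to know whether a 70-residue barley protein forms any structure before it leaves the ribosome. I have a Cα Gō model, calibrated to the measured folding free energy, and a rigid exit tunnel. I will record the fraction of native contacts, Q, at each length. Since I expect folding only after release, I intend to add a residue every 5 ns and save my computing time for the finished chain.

Test that interval first. Even a protein that folds after release must diffuse outward to make room for each new residue. Adding residues too quickly can artificially raise Q, apparently by crowding the chain, and you could mistake that for early structure.

1. Estimate a starting interval as real time per residue × (simulated refolding time / experimental refolding time).
2. Time how long released chains take to escape. As a rough guide, distrust intervals far below that time.
3. Run your interval and one ten times longer, with 30 to 50 independent trajectories each. Compare mean Q and its uncertainty at every length. This is the deciding test.
4. If the faster profile is higher, slow down and compare again. Keep the shortest interval that matches its slower partner.

The evidence for crowding is limited and indirect, so check any excess by counting residues inside the tunnel at equal chain length. If Q stays low, form partial structure there with stronger contacts, then restore the calibrated energy. Rapid melting indicates instability rather than insufficient folding time.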